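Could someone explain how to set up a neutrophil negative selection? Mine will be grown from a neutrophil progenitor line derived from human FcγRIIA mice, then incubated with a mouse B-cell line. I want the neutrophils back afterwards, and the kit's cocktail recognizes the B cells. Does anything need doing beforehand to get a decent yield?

The ordinary procedure is fine. The special concern with that strain involves isolation from blood, where untreated donors can yield far fewer neutrophils than platelet-depleted ones, possibly through loss of platelet-bound cells. Your two cultured lines contain no platelets, and there is no donor to treat.

Make a single-cell suspension, count it and adjust to the recommended density. Add the cocktail and beads for the stated times, apply the magnet and collect the unbound fraction. Check purity and viability as usual, then carry on with your assay.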